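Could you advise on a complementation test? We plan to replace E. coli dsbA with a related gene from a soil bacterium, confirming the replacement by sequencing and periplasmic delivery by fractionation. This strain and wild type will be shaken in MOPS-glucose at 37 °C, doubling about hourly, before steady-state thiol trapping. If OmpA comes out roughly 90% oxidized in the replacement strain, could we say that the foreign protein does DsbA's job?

Most people would first ask whether the foreign protein reaches the periplasm, but your fractionation will answer that. The harder issue is that you would assign credit from an outcome alone. Where two processes yield the same thing, the work of one is readily attributed to the other. A fragment of the protein Alix binds Gag at two places, and continued binding through one can be mistaken for evidence that the other is intact.

For you, oxidized OmpA is that reassuring binding signal. In aerated cells it forms its disulfide without any DsbA, probably by air oxidation, with a half-time of about five minutes. The reduced fraction is roughly that half-time divided by the sum of half-time and doubling time, or 5/65. A completely inactive replacement could therefore give your 90%, however carefully you match aeration.

Add a plain dsbA-null strain, and grow all three under oxygen limitation as well as in flasks. Use thin inocula in 15 mL screw-cap tubes, filled completely and sealed. Harvest by OD600 0.4, moving 1.8 mL into 200 µL of ice-cold 100% trichloroacetic acid as soon as each is opened. Wild-type OmpA should stay oxidized while the null loses much of its disulfide label. Claim complementation only if your replacement clearly exceeds the null in those tubes.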